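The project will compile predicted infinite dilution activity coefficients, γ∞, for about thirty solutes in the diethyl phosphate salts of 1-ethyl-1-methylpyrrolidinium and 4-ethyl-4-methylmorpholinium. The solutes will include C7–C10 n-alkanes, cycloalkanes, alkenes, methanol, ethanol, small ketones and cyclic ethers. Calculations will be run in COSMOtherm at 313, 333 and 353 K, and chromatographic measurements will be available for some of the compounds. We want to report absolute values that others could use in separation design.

The accuracy of COSMO-RS in these two liquids depends on the solute family and does not rise steadily with computing cost. The most expensive level, BP-TZVPD-FINE, is too high by about a factor of ten for our n-alkanes and by four to six for cycloalkanes and alkenes. The cheapest, BP-SVP-AM1, underestimates these hydrocarbons but gets closest, and BP-TZVP underestimates them further. For a mixed set like ours, errors of about twofold are expected from BP-SVP-AM1 and about threefold from FINE. However, FINE is best for methanol, ethanol, small ketones and tetrahydrofuran.

Our provisional assignment is therefore FINE for those polar solutes and BP-SVP-AM1 for the hydrocarbons. As laboratories do not all find the same pattern, we will check the assignment in five steps.

1. We will select two or three measured solutes from every family in each liquid, using the nearest related liquid where data are missing.
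2. We will calculate these at all three levels, at the temperatures of the measurements. Ions and solutes will be generated afresh for each parametrization, with AM1 geometries and then BP/SVP COSMO single points for BP-SVP-AM1.
3. We will convert all values to ion-pair mole fractions. Predictions that count the two ions as separate components will be multiplied by 0.5, unless COSMOtherm has already made the conversion. An error here could reverse the choice of level.
4. For each family and level, we will compute E = √[Σ(ln(predicted/measured))²/n], where n is the number of comparisons. We will avoid percentage errors, which score a tenfold overestimate as 900% but a tenfold underestimate as only 90%. Rank agreement will not count as validation, because all three levels order diverse solutes well.
5. We will report each family at the level with the smallest E, retaining our usual level in a tie. Where even the best typical error factor, exp(E), exceeds the tolerance set for the design work, we will report measured values for that family.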